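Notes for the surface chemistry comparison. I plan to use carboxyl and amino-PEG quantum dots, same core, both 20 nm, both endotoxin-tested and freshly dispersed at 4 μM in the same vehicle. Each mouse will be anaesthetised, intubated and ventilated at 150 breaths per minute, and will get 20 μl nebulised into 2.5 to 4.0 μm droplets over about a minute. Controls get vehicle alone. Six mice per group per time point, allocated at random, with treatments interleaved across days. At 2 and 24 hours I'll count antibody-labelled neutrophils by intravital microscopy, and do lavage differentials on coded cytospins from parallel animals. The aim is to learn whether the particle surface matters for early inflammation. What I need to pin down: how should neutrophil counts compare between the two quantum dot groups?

If your comparison gave the wrong answer despite clean controls, I would trace it first to nebulisation. Equal concentrations in the reservoir don't guarantee equal lung doses, and neither vehicle controls nor endotoxin tests would reveal one coating sticking to the apparatus or aggregating. However, 20 μl at 4 μM contains about 5 × 10¹³ particles. As a rough estimate, a complete monolayer over ten square centimetres of wetted surface would remove only 5% of them. Once airborne, their deposition is governed by the micron-sized droplets, which are matched. Reversing a substantial biological difference would take gross aggregation or clogging, which is unlikely with fresh dispersions nebulised for a minute.

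The other step I would examine is antibody labelling, since neutrophil antibodies can deplete cells or impair recruitment, and vehicle mice have little recruitment to impair. At ordinary low imaging doses this should be small and shared between groups. Your lavage differentials from parallel animals also provide a readout that doesn't depend on the label.

That leaves the surfaces as the likeliest source of a difference. Carboxyl dots readily adsorb proteins and are taken up by alveolar macrophages, which then signal for neutrophils. Although an amino group might suggest the irritancy of strongly cationic particles, here it sits on a PEG layer that reduces protein binding and macrophage uptake.

I would expect higher neutrophil counts with carboxyl dots, with amino-PEG dots closer to vehicle. At 2 hours the difference should be more apparent by intravital microscopy, because neutrophils accumulate in lung vessels before entering the airspaces. By 24 hours it should be clearer in lavage. Your design can support that comparison as planned, with the result attributed to the coating as a whole, since charge and PEG change together.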